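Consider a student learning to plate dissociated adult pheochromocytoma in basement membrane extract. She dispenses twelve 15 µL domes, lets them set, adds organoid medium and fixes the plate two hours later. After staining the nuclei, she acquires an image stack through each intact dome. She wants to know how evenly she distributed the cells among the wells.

Counting within the domes is appropriate. In prolonged pheochromocytoma culture, cells can migrate out and form organoids on the surrounding floor from about two weeks, while those inside later contract into a misleading dense cluster. Such cultures need whole-well imaging and collection. This plate, however, was fixed after two hours, so the cells remain where the gel trapped them. The student should count nuclei through each stack with identical settings, counting each nucleus once, and divide the standard deviation of the twelve totals by their mean to express plating variation.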